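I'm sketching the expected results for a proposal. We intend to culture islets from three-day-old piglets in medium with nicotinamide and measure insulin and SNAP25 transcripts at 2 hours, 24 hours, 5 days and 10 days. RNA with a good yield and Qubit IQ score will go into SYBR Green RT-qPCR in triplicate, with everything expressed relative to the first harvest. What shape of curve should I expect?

Every point on your curve will be divided by the sample taken closest to tissue digestion, and that sample is certified only by an indirect reading. Whenever a baseline loses signal unnoticed, everything measured against it is inflated.

For this preparation, the early loss is known to be severe. On the electrophoretic RIN scale, where 10 is intact, expect about 2 on the day of isolation and about 3, with wide scatter, a day later. The likely culprit is RNase from acinar cells, which largely vanish by day 3. I would therefore expect late or missing Cts at 2 hours, erratic ones at 24 hours, and much earlier ones by day 5. That could look like a handsome maturation curve even if expression never changed. After normalization the distortion could run either way, depending on whether target or reference suffers more.

Your IQ threshold can't be trusted to prevent this. Though the evidence is slim, badly fragmented RNA can score well, perhaps because its pieces retain structure that the dye recognizes. Write into the proposal that the first two harvests are considered degraded until electrophoresis says otherwise. Budget a Bioanalyzer run for every sample before cDNA synthesis, record acinar contamination, and compare only groups with similar RINs, preferably 7 or higher. Add a day 3 harvest now, so that you have a replacement baseline to test.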